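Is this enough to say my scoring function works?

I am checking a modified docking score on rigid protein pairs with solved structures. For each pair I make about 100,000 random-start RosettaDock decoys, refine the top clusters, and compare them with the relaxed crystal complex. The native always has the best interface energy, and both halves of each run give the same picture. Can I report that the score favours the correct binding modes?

Reporting that now could certify a faulty score. Your native starts inside its funnel, whereas short random-start searches can miss deeper ones entirely. Both halves can share that omission, and polishing clusters only explores nearby.

Generate competitors with low-resolution, rigid-body replica exchange, using three temperatures from mostly bound to mostly unbound, in four independent runs. Refine everything from the two colder levels with interchain scores of +10 or less, treating the native identically. Pass provisionally only if replicas repeatedly bind and unbind, runs agree, and the native remains clearly lowest.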